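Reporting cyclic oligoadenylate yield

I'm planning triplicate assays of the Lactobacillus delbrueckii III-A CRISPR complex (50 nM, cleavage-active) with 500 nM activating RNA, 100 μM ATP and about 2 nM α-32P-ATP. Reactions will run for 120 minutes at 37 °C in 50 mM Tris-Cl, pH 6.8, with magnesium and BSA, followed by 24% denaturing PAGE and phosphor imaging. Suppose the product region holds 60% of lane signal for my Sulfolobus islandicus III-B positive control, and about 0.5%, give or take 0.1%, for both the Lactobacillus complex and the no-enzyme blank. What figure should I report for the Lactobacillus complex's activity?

The 0.5% in your no-enzyme lane is background, such as tracer impurities and smear. Subtracting it leaves the Lactobacillus complex with no measurable signal, while the positive control shows that the labelling and gel readily detect product.

Taking three times the 0.1% scatter gives a rough detection limit of 0.3% conversion. The tracer reports on the whole 100 μM ATP pool, so this corresponds to about 0.3 μM ATP incorporated, around 200-fold below the control's yield.

Because your complex cleaves its activating RNA, you might wonder whether it switched itself off before product could accumulate. Cleavage can certainly shorten the active period, but you supplied ten targets per complex, and the detection limit amounts to only six ATP molecules per complex, or about one ring in the entire incubation. A competent cyclase should exceed that even with brief activation, so shutoff is unlikely to be concealing substantial synthesis.

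Report the activity as not detected, with an upper bound: "No cyclic oligoadenylate synthesis was detected above the no-enzyme blank under these conditions (less than approximately 0.3% of ATP converted, or 0.3 μM, by 50 nM complex in 120 minutes at 37 °C; n = 3), compared with about 60% conversion by the S. islandicus III-B control."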